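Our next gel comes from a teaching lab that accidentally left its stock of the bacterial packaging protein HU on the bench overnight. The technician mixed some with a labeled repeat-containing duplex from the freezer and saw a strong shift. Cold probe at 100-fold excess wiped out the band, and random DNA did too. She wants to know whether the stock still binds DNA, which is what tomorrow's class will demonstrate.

Notice that her question is only whether it binds DNA. If she wanted to call the protein indifferent to sequence, we would have work to do, because abundant weak competitor can erase a selective protein's shift. We would need affinities for each strand, the duplex and scrambled controls. But her conclusion holds whichever sequence binds best. The protein shifts the probe, and unlabeled DNA competes it away. So she reads the gel just as you would expect, records that the stock still binds DNA, and sets it out for class.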